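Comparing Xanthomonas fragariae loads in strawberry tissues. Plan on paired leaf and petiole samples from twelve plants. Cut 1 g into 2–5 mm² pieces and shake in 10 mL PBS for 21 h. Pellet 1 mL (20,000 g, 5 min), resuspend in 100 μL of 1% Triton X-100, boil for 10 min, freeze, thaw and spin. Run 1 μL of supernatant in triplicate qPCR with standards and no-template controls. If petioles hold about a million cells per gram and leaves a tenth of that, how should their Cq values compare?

Let's follow a bacterium from the moment we cut the tissue. It sits in a vessel or between plant cells, and has 21 hours of shaking to escape through a nearby cut edge. Some cells stay trapped, some are lost at pelleting, and a few resist lysis, although boiling in detergent opens Gram-negative cells well. We may therefore underestimate the absolute load. But a loss shared by both tissues cancels: recovering half adds one cycle to each. To erase the gap, leaves would have to yield their bacteria ten times more efficiently than petioles. With pieces this small and a soak this long, a severalfold difference is conceivable, but tenfold is unlikely.

Does our cell multiply or die while it waits? It is in buffer with some plant leachate, and X. fragariae is slow and fussy even on rich medium. Erasing the gap would take more than three extra doublings in the leaf soak alone, which is improbable. A cell that dies intact still pellets and contributes its DNA.

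Finally, its DNA enters the reaction with whatever strawberry phenolics have followed it. Leaves could contribute more inhibitors, widening the gap, but we have discarded the soak liquid and use only 1 μL of extract. A tenfold dilution of a few extracts would reveal any appreciable effect.

Now we can count. A million cells in 10 mL puts 100,000 in our pellet, giving about 1,000 genomes per reaction at full recovery. Leaves give about 100, so both remain detectable with moderate losses. We should expect petioles to cross about 3.3 cycles earlier than leaves at near-perfect PCR efficiency. Rough values for a single-copy target would be Cq 28 to 30 for petioles and 31 to 33 for leaves, with individual pairs scattering around that gap. We would report the loads as recovered genome equivalents per gram.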